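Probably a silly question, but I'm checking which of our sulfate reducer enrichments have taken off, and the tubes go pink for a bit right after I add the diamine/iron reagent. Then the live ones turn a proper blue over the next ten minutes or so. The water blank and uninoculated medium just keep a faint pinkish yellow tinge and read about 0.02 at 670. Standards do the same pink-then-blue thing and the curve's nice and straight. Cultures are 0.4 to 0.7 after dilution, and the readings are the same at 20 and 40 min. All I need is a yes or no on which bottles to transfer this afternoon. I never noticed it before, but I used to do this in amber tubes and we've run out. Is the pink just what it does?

Yes, the pink is normal. Ferric iron oxidizes the diamine to a pinkish red intermediate, with or without sulfide, and the blue builds up only where sulfide is present. Your amber tubes were just hiding it.

With blanks at 0.02, a straight curve and steady readings, cultures at 0.4 to 0.7 are clear positives. The uninoculated medium also shows that the sulfide isn't coming from the medium itself. Clear tubes are fine, as long as you keep them out of direct sunlight.

Go ahead and transfer the bottles that gave a proper blue. Hang on to any negatives and retest them in a week or two, since some sulfate reducers are slow starters.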